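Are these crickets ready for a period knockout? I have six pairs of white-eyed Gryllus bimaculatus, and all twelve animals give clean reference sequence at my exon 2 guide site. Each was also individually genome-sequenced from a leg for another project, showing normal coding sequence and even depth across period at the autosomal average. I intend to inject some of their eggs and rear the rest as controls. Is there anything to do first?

Yes, they are ready, and you can start collecting eggs.

A clean guide-site read can mislead when it is the only evidence about a founder. The white-eyed strain can carry a large period deletion that removes exon 2 and mimics a knockout. Homozygotes then look like failed PCRs, and heterozygotes pass as normal because only the intact chromosome is read. A reference assembly from the same strain would not rule that out.

Your genome data, however, come from the twelve animals you will actually breed. A carrier would show roughly half the usual depth over much of period. Yours have full depth throughout and normal sequence, so each already has two demonstrated intact copies. Additional copy-number PCR or test crosses would answer a question you have settled.

Keep the pairs as they are, divide each pair's eggs between injection and control groups, and record parentage. Identify edits by sequencing exon 2, breed them to homozygosity in the usual way, and compare the mutants with controls reared under the same conditions.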